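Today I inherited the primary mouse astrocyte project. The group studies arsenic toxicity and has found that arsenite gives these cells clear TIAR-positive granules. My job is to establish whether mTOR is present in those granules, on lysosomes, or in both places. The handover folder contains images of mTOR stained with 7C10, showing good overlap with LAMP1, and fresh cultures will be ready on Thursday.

An mTOR image shows only the pool that its antibody can detect. In arsenite-treated HeLa cells, 7C10 picks out lysosomes, while sc-1549-R picks out granules. Simply adding TIAR to our existing stain could therefore give me a convincing false negative.

I need sister coverslips from both control and exposed cultures. One gets 7C10 with LAMP1, and the other gets sc-1549-R with TIAR, since two rabbit primaries cannot be told apart by our secondaries. I will check mouse reactivity first. Should that antibody be unobtainable, I will try others against different epitopes on exposed astrocytes.

My readout will be intensity within each marker mask divided by intensity in neighboring cytoplasm, analyzed one antibody at a time. It will not tell me which pool is larger. An extra pair stained for Raptor will help, because Raptor-positive granules without mTOR would point to a detection problem.

The antibody difference has only qualitative support and may not carry over to astrocytes. Before trusting either pattern, especially the granules, I want to see it weaken after mTOR knockdown.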